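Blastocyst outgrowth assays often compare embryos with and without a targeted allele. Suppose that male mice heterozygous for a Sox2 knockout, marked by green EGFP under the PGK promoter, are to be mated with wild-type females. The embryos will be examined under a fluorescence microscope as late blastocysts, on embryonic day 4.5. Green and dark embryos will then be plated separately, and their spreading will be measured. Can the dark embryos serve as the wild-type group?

A hasty verdict that the dark group must conceal carriers would get the timing wrong. In mouse embryos, paternally inherited PGK-EGFP at Sox2 is weak until the blastocyst stage, so sorting cleavage-stage embryos by colour risks placing carriers among the controls. These embryos, however, will be examined as late blastocysts, when the weak period is over and ordinary fluorescence sorting is appropriate. With a heterozygous father, about half should be green. Plate the green embryos as heterozygotes and the dark embryos as wild-type controls, and measure their spreading as planned.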